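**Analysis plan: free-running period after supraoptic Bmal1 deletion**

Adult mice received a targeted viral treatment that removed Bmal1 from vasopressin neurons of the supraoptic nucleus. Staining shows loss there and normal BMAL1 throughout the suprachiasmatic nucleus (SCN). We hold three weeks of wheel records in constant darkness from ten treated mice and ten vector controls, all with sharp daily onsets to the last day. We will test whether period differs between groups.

The standard analysis fits one periodogram to each complete record, and its flaw is that early cycles can conceal a later collapse. That matters when Bmal1 deletion includes the vasopressin neurons of the SCN. Such animals generally remain weakly rhythmic in home cages, while most stop running rhythmically after some 10–20 days of darkness. Their classification therefore depends on the instrument and the days scored.

Our deletion spares the SCN, and onsets remain sharp throughout. There is no weakened pacemaker or fading rhythm to accommodate, so we will use the standard analysis.

1. We will calculate one chi-square periodogram per mouse across all three weeks and take its dominant significant circadian peak as the period.
2. We will compare groups with Welch's t-test, treating each mouse as one observation.
3. We will report the mean difference and its 95% confidence interval.

Laboratories do not all agree on the effects of cell-specific clock deletions, so the analyst should verify each estimate against its actogram during routine plotting. No additional cohort or longer recording is needed.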